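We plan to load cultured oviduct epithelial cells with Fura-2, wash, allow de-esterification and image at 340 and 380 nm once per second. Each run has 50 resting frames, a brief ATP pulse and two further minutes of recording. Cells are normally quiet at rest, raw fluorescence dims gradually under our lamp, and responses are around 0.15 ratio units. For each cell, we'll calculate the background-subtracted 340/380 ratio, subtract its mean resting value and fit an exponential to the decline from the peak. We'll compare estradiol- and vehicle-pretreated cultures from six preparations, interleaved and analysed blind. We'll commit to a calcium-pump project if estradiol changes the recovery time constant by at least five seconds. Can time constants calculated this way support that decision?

The fitted time constant represents calcium recovery only if the ratio would have stayed level without ATP, to within an error that is small against five seconds. Quiet resting cells make spontaneous transients an unlikely problem, and sampling once per second is adequate for recoveries lasting tens of seconds. Interleaving and blinding protect against order and analyst bias, provided the six preparations are treated as the replicates.

The level baseline is less secure. Taking a ratio cancels dimming only when both channels lose the same fraction of their signal. Fura-2 bleaching can produce fluorescent species with different calcium sensitivity, and any unsubtracted cellular background matters more as the dye fades. Dimming is established here, but a stable ratio is not. Subtracting the resting mean removes an offset and leaves any slope in place.

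The possible size of the error can be estimated. Suppose the true time constant is 30 seconds and the ratio drifts by 0.005 per minute. By the end of the recording, the baseline has moved about 0.012 from its resting mean. This is only 8% of a 0.15 response, but it is over four times the true signal remaining at that point. An exponential fitted to that tail would be wrong by roughly five seconds or more. A free plateau would absorb some of the error, but a constant cannot represent a slope.

Equal drift in both groups would partly cancel. However, the bias grows with slower recovery and smaller amplitude, so estradiol could alter the fitted constant simply by changing the response size, and a real difference could be stretched or compressed. Replication would not remove this bias. The actual drift may be negligible, but nothing stated shows that it is, and a noisy 50-second baseline is a weak basis for predicting the next two minutes.

As calculated, the time constants cannot yet support the decision. Full-length runs with a buffer pulse in place of ATP should be interleaved for both pretreatments under identical illumination. Their time course should be subtracted before fitting, after checking that its early slope matches the resting slope of the stimulated cells. The pump project should go ahead only if the five-second difference survives this correction across preparations.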